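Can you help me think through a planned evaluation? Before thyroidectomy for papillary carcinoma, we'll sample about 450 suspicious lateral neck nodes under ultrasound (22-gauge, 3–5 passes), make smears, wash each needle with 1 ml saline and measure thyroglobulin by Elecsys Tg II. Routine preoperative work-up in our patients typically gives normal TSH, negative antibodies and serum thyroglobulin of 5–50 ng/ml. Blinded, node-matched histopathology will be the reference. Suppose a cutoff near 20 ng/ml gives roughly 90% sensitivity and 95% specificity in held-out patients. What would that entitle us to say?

My first thought is that these patients still have their thyroids, so blood in the needle could carry thyroglobulin into a benign node's washout. Roughly 10 to 50 µl of blood in 1 ml, at the highest stated serum level, would contribute at most about 0.5 to 2.5 ng/ml. Reaching 20 would take several hundred microlitres of serum, so this is unlikely to matter. Sampling lateral nodes also normally keeps the needle clear of the thyroid.

I next consider the assay. Saline can give small matrix effects, but these matter mainly near a cutoff of around 1 ng/ml. Extremely concentrated cystic metastases could cause a hook effect, although suppression all the way below 20 should be exceptional. Diluting a suspiciously negative sample would check that.

Finally, only nodes that are removed can be matched to histology. If negative aspirates often escaped excision, sensitivity would be inflated and specificity distorted. With histology for the sampled nodes as planned, that concern is small, though I would report any left unverified.

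I would say that washout thyroglobulin, at about 20 ng/ml with this assay and a 1 ml rinse, accurately identifies metastasis in suspicious lateral nodes before thyroidectomy in patients like yours. The likelihood ratios are about 18 for a positive result and 0.1 for a negative one, so a positive strongly supports metastasis, while a negative still misses one involved node in ten. Added value over cytology needs the paired comparison, and other assays, central nodes, antibody-positive patients and postoperative surveillance need separate validation.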